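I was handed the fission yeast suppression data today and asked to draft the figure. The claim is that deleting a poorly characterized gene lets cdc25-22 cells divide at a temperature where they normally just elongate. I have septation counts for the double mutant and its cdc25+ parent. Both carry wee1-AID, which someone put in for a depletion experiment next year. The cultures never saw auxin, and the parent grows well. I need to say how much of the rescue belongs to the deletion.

Wee1 opposes Cdc25, so I must count that tag as a mutation. Even uninduced, it could cut Wee1 severalfold, leaving the parent growing well while rescuing cdc25-22. Its presence in both strains settles nothing. I'll blot stage-matched tagged and untagged cells with anti-Wee1, then score independent cultures of cdc25-22 and the double mutant, each with and without the tag. The deletion's share is double minus single within each background. If tagged cdc25-22 already divides, the tag suppresses. The deletion earns sole credit only for rescue that persists untagged.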